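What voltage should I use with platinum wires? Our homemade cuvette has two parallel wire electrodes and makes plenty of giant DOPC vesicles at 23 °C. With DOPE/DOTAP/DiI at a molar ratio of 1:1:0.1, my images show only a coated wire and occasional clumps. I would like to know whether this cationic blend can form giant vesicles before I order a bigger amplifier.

Writing off the blend, or the amplifier, would be premature, because more voltage alone is unlikely to help. Chill the cuvette until the liquid beside the wires reads about 3 °C, and swell there for three hours. Your roughly 5 mol% DiI encourages links between bilayers from around room temperature upward, which probably stops them peeling apart despite being fluid. Cold keeps the whole blend lamellar. That behavior belongs to the lipids, so it should carry over from ITO slides to wires. Tune the amplitude upward while cold, then confirm with an otherwise identical warm run.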